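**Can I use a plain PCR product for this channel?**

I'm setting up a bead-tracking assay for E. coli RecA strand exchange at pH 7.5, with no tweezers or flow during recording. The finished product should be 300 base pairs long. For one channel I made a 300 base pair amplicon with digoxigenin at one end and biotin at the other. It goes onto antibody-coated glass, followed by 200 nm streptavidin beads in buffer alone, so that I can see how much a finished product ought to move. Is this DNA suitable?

**Best answer**

Yes, use it as it is. Fully paired ends cause trouble when a short, surface-bound duplex is the target that a RecA filament has to invade. At your pH that reaction hardly goes, which is why targets are built with 35–40 complementary single-stranded nucleotides on both ends.

Nothing has to invade the DNA in this channel. Your beads bind directly through biotin, and the molecule is there to represent the finished duplex. Leaving its ends unpaired would change its flexibility and make it a worse reference.

Lay the DNA down sparsely so that each bead gets a single tether, add the beads, and wash away the loose ones. Record with the buffer, temperature and camera exposure you will use for reading products. Correct for drift, and discard stuck beads and those with lopsided motion, which often have two tethers. Then calculate each bead's root-mean-square excursion and plot the distribution.

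That distribution gives you your acceptance range. In the reaction channels, count a wash-resistant tether as a product only if its motion falls within it.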